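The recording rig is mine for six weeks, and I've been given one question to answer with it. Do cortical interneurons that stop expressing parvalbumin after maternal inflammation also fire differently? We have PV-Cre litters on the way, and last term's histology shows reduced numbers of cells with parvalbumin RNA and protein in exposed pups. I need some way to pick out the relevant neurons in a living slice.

My first thought was a reporter cross, which would use up my six weeks. But a Cre-dependent virus responds to Cre protein, and cells that only recently lost parvalbumin may still have enough.

So the histology comes first. At my proposed injection age, I'll stain exposed and control brains for Cre, pairing it separately with parvalbumin protein and RNA. For each pup, I want the percentage of Cre-positive cells with no marker. If exposure increases it without reducing Cre-positive numbers, I can go ahead.

Then I'll inject a fast Cre-dependent fluorescent vector at that age, probably herpes simplex, and slice three days later. I'll patch fluorescent cells, fill them, and identify them afterward, keeping recordings short because the pipette can wash out parvalbumin. Throwing away marker-negative recordings as off-target could make firing look falsely normal. Injected Cre-negative pups will show me the actual leak.

There is little evidence on how long Cre stays. If my sections show it has already gone, surgery moves earlier.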